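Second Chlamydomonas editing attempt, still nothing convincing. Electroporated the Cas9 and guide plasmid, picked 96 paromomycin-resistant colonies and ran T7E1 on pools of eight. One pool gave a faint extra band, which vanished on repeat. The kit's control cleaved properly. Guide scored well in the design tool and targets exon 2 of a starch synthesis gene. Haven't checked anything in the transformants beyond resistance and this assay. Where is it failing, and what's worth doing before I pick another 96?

It's most likely failing at Cas9 expression. Chlamydomonas often fragments or silences large transgenes, and sustained Cas9 expression appears to be toxic, so resistance says little about active nuclease. Pooled T7E1 can also miss rare edits, especially single-base ones, and your guide is still untested. I'd treat the faint band as negative and hold off picking.

1. Patch your existing 96 onto nitrogen-free TAP for a few days and stain with iodine vapour beside the parent. If your knockout should alter starch, as sta6 does, sequence any that stain differently.
2. PCR across the Cas9 cassette in a dozen clones, and blot if you can. Missing DNA or protein points to expression.
3. Digest the target amplicon with purified Cas9 and your guide, replacing the guide if it cuts poorly.

Unless that turns up mutants, switch to Cas9 RNP. Start with 5 to 10 µg of Cas9 and a slight molar excess of guide, co-electroporated with a linear paromomycin cassette carrying roughly 50 bp homology arms. Use wall-deficient or autolysin-treated cells, heat shock at 40 °C for 30 minutes beforehand, and recover overnight before plating. Try two guides.

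Screen with iodine, then individual PCR. Edits often contain large insertions, so a bigger or missing band is a candidate, and pooled PCR would hide it.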